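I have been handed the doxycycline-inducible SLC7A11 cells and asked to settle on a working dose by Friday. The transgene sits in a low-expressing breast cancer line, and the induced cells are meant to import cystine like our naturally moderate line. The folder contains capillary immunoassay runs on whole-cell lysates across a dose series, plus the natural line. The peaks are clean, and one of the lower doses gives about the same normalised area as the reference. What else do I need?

Peak area counts SLC7A11 wherever it sits in the cell. Transgene protein probably has to compete with other transporters for SLC3A2 to reach the membrane, so even this gentle induction may give less uptake than its peak suggests. That rests on a few tagged lines, so I can't assume a conversion factor.

I'll measure linear-range radiolabelled cystine uptake across the doses, including higher ones, alongside unstressed parental and reference cells. I'll choose the dose whose background-corrected counts per cell match the reference, and accept that its peak will probably look too large.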